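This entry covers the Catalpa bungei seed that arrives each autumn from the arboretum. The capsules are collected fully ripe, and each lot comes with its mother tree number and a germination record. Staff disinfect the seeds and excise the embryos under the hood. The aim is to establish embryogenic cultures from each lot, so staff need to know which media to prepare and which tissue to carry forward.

1. Prepare MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, pH 5.6–5.8. This choice matters most, because the customary 2,4-D with little cytokinin gives brown callus that dies.

2. Incubate intact embryos at 25°C in darkness. Replate the cotyledons, hypocotyl and plumule separately once they emerge, and refresh the medium every three weeks.

3. Count green, yellow and brown callus separately on day 20, since a total includes dying tissue.

4. Save the compact green callus, because embryogenic tissue develops from it two media later.

5. Grow it on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, lit for 16 hours daily at about 50 µmol/m²/s. Cutting the NAA sharply reduces the yellow-green callus needed next.

6. Shift yellow-green callus to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, because it stalls on DKW. Inspect after 20 days.

7. Confirm embryo formation before committing a whole lot, as the recipe is unproven across genotypes.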